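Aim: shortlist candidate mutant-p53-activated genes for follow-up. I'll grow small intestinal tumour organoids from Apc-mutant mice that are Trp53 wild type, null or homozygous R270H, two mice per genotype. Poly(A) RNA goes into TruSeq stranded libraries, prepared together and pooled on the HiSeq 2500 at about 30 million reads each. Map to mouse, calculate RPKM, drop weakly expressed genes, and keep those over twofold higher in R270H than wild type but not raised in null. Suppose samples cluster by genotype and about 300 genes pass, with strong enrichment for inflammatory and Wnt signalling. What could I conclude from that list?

The library reagents do more than copy RNA. Oligo(dT) beads favour the 3′ ends of damaged transcripts, and random priming and PCR favour certain sequences. However, you are comparing each gene with itself in libraries prepared and sequenced together, so those biases largely cancel. At 30 million reads, a 2 kb transcript at 5 RPKM gets roughly 300 reads, giving about 6% counting noise. With weak genes removed, technical error is very unlikely to generate hundreds of twofold differences that follow genotype.

The culture materials are not inert either. Matrix and growth factors influence Wnt signalling, and releasing organoids from matrix can induce stress and inflammatory transcripts. To explain your list, though, those effects would have to fall selectively on both R270H cultures. With shared medium and harvesting, there is little reason to expect that.

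Individual tumour lines can differ in differentiation state, and with two mice per genotype some genes will pass for that reason. Clustering by genotype argues against this dominating, and some false leads are acceptable in a shortlist.

You can reasonably conclude that you have about 300 candidates whose higher expression is associated with R270H and is not explained by p53 loss alone, with inflammatory and Wnt signalling as sensible priorities. That is consistent with mutant gain of function and meets your aim, though it does not establish direct activation. Start with genes high in both mutant lines against both other genotypes, then confirm them in independent organoids and after mutant p53 depletion.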